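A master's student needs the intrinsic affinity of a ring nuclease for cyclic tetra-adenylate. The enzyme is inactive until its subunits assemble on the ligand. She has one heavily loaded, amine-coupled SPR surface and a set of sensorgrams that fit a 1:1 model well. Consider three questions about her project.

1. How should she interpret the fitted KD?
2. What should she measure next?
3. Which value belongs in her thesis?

1. Most people would quote it directly. However, crowded subunits can assemble and cleave the ligand, and departing products mimic dissociation. Binding may look tens of times weaker, with no evident tightening from assembly.
2. She should run the native ligand and a verified non-cleavable analogue on about six progressively sparser surfaces. Turnover is indicated if only the native KD falls.
3. She should report the native low-density plateau, checked against the analogue, or an upper bound if none appears. Evidence is too limited to support a fixed correction factor.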